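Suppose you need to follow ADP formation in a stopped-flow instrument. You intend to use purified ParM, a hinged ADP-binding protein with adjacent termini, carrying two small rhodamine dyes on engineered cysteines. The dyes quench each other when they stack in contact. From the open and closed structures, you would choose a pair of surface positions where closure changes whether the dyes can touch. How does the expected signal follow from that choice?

A hasty answer would reject this choice by borrowing a lesson from a different kind of label. With whole fluorescent proteins on ParM, selecting sites by movement misses a working fusion to the adjacent termini. Those sensors use energy transfer, which depends on separation and orientation, and the sites must accommodate bulky domains. Your labels are small dyes that quench by contact.

Let s be the fraction of dye pairs that are stacked, B the brightness of an unstacked pair, and Q that of a stacked pair. The mean fluorescence is

F = (1 − s)B + sQ.

If a fraction θ of the protein has bound ADP, then

s = (1 − θ)s_free + θs_bound.

Substituting and subtracting the ADP-free signal gives

ΔF = θ(B − Q)(s_free − s_bound).

The response therefore grows with the change in stacking, which is what your structural criterion selects for. Choosing sites by structural change works for small-dye quenching sensors made from ParM. Introduce the cysteines at your chosen positions, label them, and calibrate with ADP as planned.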